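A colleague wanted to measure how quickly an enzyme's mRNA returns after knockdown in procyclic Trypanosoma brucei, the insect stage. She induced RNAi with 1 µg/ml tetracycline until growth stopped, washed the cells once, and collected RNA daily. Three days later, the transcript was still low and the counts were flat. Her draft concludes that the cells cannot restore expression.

That conclusion is premature, because leftover inducer could still be driving RNAi. She should repeat the pulse with the least doxycycline that reliably gives full arrest. In bloodstream forms, the starting point is 300 pg/ml, which is dilute enough to allow recovery after washing. Tetracycline takes nearer 2 ng/ml and is reportedly less reproducible. Neither figure is established for procyclics, so she should test 0.03 to 3 ng/ml doxycycline against her original induction, extending the range if necessary. Only after choosing the minimum should she time the transcript's return.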